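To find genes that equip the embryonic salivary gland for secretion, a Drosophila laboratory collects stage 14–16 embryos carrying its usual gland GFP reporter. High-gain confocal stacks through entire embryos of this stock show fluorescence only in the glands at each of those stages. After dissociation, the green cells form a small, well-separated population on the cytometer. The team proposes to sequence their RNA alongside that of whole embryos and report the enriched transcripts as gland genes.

**1. When does a familiar imaging reporter give a misleading sorted profile, and does that apply here?**

It misleads when it is active in tissues that microscopists habitually overlook. The tracheal enhancer breathless is an example, since its reporter also marks the midline, endoderm, lateral ectoderm and amnioserosa. A cytometer cannot recognise anatomy and pools them all, and correcting for midline alone leaves the rest.

Here, the actual stock has been viewed at high gain, through the whole embryo, at every collected stage, and only the glands fluoresce. There is no second labelled tissue to collect. The team should proceed with its single reporter.

**2. How should the comparison be carried out?**

Make at least three independent collections, and reserve part of each as the whole-embryo reference. Dissociate the rest, set the fluorescence threshold against embryos lacking GFP, and collect live single cells. Extract both kinds of sample in the same way.

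Before sequencing, measure a gland marker and a muscle marker by qPCR, normalise to stable reference genes, and divide sorted values by whole-embryo values. The gland marker should be strongly enriched and the muscle marker depleted. Lingering muscle RNA would suggest physical carryover, which a stricter gate may reduce. Then prepare the libraries together, sequence them, and test for enrichment with samples paired by collection and the false discovery rate controlled.

**3. How should the resulting ratios be read?**

They can be read in the usual way, as enrichment in salivary gland. A gland-exclusive transcript should rise by roughly p/f, where p is the gland's share of sorted RNA and f is its share of embryo RNA. Because the glands are small and the label is specific, that ratio should be large. Genes also expressed elsewhere will rise less, so a ratio near one does not mean absence from the gland. Staining the leading candidates completes the job.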